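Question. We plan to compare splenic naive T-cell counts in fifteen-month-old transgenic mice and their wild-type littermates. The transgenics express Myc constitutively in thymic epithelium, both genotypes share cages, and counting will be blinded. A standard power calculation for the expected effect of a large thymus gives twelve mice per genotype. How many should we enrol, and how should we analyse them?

Model answer. Housing differences are an obvious worry, but shared cages remove them from the comparison.

A subtler issue is that genotype stands in for a physical change. When only some members of a group undergo that change, the others dilute its effect and the power calculation becomes optimistic. This happens when Myc is induced in an already aged thymus. Only about a third of mice regrow it, despite equal reporter expression, so those experiments need tripled cohorts, sorted beforehand by calibrated ultrasound.

These mice, however, express Myc constitutively. That prevents the thymus from shrinking in the first place, so there is no regrowth step to fail. Enrol twelve per genotype, plus the usual allowance for deaths during ageing, and compare by genotype without screening.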